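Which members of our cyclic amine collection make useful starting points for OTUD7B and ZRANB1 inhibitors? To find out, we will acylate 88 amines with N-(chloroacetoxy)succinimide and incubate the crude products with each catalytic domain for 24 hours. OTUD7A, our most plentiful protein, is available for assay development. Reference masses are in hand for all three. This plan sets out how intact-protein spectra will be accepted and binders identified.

The natural first move is to optimise a hydroxylamine quench on OTUD7A and apply it throughout. However, both targets can lose their MS signal under conditions it tolerates.

Each target will therefore first undergo the complete incubation with solvent, hydroxylamine alone, and amine-free reagents with and without quencher. If hydroxylamine lowers absolute intensity, we will omit it, provided unquenched reagents leave most protein unmodified. Heavy background will prompt less ester or purification. Binders must show the expected adduct against reagent-only controls, label only once, and repeat that behaviour as pure compounds.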